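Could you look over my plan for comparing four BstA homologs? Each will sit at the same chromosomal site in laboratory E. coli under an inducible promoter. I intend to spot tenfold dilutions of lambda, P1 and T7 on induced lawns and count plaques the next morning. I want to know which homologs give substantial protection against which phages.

Add a liquid infection for every pairing. Chromosomally induced BstA in E. coli often protects more strongly against phage multiplication in broth than spots suggest, so plates alone could make a good homolog look poor.

For T7, dilute stationary cultures in LB to OD600 0.4. For lambda and P1, grow the cells to that density instead, and include 0.2% maltose, 10 mM CaCl2 and 10 mM MgSO4 in both infections and lawns. Induce for 15 minutes at 37°C, then infect 0.2 mL at a final 100–1000 PFU/mL. Shake at 37°C for 2–4 hours, add 20 μL of chloroform, vortex and spin. Titer the supernatant on a susceptible strain without the defense.

Divide final titer by input titer for three independent cultures, and compare with mock-induced controls. Change the dose or time if the control phage hardly multiplies or has already leveled off. Check also that no homolog slows growth by itself.

Keep all four homologs in the comparison until you have both measurements for all twelve pairings.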